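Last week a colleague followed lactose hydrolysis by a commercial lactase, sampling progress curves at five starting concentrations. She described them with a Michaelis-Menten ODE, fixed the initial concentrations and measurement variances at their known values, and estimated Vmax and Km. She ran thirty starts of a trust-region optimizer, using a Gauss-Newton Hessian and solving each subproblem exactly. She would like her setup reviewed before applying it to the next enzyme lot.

Her setup can stay. In models with many parameters, exact steps often deliver fewer successful starts per gradient evaluation than steps confined to the gradient–Newton plane, probably because the extra directions expose them to more Hessian error. Evidence for that is mixed, so a larger model would merit trying both solvers from the same starts.

However, she estimates only Vmax and Km. A plane already covers her whole parameter space, leaving no extra directions. She should confirm that her best starts agree, inspect the residuals and proceed to the next lot.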